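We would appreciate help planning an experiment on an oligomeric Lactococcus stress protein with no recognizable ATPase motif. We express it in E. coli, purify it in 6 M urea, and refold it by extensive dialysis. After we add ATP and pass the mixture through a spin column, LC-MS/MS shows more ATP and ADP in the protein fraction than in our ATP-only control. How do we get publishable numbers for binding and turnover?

An extract contains all the nucleotide a protein was holding, including any acquired in the expression host. ATP and ADP can persist through urea and dialysis, so either signal might predate your reaction. Your ATP-only control cannot tell you. The essential addition is protein that you never expose to ATP.

1. Extract a portion of each new preparation directly. Retention is thinly documented and probably slight, so there is no standard amount to deduct.
2. Set up replicates of protein plus ATP (A), ATP alone (B), the same protein batch alone (C), and buffer (D). Withdraw whole-mixture aliquots at time zero and several later times.
3. Put the remainders through identical spin columns and assay the recovered protein. Extract the samples with 80% methanol containing labeled internal standards.
4. Prepare calibrants in a matrix shown to lack nucleotide. Inject solvent before C and D, and separate ATP from ADP on the column so that source fragmentation does not mimic product.
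5. Using moles and each tube's recovered monomer, report (A − B)/monomer as the total, (C − D)/monomer as the baseline, and total minus baseline as the gain for each nucleotide. Only a gain larger than replicate uncertainty supports additional binding.
6. Fit ADP concentration against time in the whole-mixture aliquots. Turnover equals (slope A − slope B − slope C)/monomer concentration.
7. Confirm activity with phosphate release, a mock purification, and candidate active-site mutants, giving each its own baseline. Neither mutants nor EDTA make dependable blanks, since an unusual ATPase may stay partly active.

You can drop the baseline correction if it proves negligible beside your signal. If it is large, follow replacement of host nucleotide using ATP with a label distinct from the standards. Present occupancies as lower limits, and switch to equilibrium measurements if the complex dissociates quickly.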